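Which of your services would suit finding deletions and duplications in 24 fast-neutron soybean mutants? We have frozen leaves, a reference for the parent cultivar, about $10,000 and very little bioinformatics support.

I don't sell sequencing services, but I'd ask a university core or commercial provider for Illumina whole-genome sequencing with analysis included. It suits fast-neutron deletions and duplications well and should fit your budget.

I'd request a quote for the following:

- Have them extract DNA from about 100 mg of leaf per plant, shipped on dry ice, and prepare PCR-free libraries.
- Sequence all 24 mutants at 15 to 20× with paired 150 bp reads, or roughly 20 Gb each.
- Include your own parent stock, ideally two plants, because variation within a cultivar can masquerade as mutations.
- Ask for both read-depth and breakpoint calling against your reference, for example with CNVkit and Delly, filtering out events found in the parent or unrelated mutants.
- Require a spreadsheet of events, zygosity and affected genes, plus coverage plots, BAMs and FASTQs.

As a rough guide, allow $4,000 to $7,000 for extraction and sequencing and $2,000 for analysis, leaving something for PCR confirmation. Ask how they handle ambiguous mapping, since soybean's genome is extensively duplicated.

If quotes run high and you only need large events, about 5× will reveal those of tens of kilobases and up, with less precise breakpoints. Save long reads for the few lines with unresolved rearrangements, and keep some leaf frozen for that purpose.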